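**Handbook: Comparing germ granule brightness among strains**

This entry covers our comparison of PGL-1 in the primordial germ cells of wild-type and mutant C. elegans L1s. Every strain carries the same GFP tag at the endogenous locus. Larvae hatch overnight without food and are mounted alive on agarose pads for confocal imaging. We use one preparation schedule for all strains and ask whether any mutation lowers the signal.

The signal in these images comes from GFP that the germ cells make themselves, so no stain has to cross the cuticle. Shared timing becomes a problem when L1s are opened with pronase for antibody staining. Strains can then need anywhere from 7 to 30 minutes, or fail altogether, so each tube is stopped when fragments and single cells increase. These larvae are imaged alive and undigested, so keep the common schedule.

1. Collect all strains at the same interval after hatching, because age and starvation can affect protein levels.
2. Mount them with the same anesthetic and image promptly, because prolonged mounting stresses larvae.
3. Hold laser power, gain and pinhole constant, and avoid saturation, so that intensities remain comparable.
4. Include wild type in each session, because instrument output can drift.
5. Subtract background and average the two germ cells in each worm, because cells from one animal are not independent.
6. Compare strains across independently grown batches, so that one unusual culture cannot decide the answer.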